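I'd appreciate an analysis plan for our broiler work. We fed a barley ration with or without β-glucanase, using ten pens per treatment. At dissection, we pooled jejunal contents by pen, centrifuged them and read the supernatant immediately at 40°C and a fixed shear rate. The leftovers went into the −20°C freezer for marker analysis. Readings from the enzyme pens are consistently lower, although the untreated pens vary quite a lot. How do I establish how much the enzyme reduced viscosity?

Your existing readings are the right ones to analyze. I first checked when the freezer came into the process, because frozen storage can make β-glucan digesta read thin and conceal a treatment difference. When viscosity is measured after thawing, every group, including the control, needs readings before and after heating at 80°C for 10 minutes. You measured at dissection and froze only the leftovers, so that step is unnecessary.

1. Treat the pen as the experimental unit, averaging any repeat readings from the same pool.
2. Take natural logs, since viscosity usually varies more at higher values.
3. Fit treatment, plus block if you used one, and inspect the residuals.
4. Subtract the untreated mean log value from the enzyme mean log value to get d. The percentage reduction is 100 × (1 − exp(d)). Convert the confidence limits in the same way.
5. Report geometric means with the temperature and shear rate.

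Describe the outcome as fresh jejunal supernatant viscosity, which leaves out thickening by particles. The leftovers can go for marker analysis as intended.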